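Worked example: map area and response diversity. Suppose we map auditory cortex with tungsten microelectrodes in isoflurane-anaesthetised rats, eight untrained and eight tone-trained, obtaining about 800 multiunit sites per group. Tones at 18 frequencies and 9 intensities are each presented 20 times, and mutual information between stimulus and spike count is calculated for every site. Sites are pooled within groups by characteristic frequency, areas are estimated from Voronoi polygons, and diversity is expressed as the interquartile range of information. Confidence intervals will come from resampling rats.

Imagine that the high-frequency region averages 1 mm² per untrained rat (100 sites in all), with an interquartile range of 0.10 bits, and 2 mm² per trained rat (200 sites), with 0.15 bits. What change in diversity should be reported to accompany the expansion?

The interquartile range is the distance between the 25th and 75th percentiles, so it measures the width of the middle half of a distribution. Adding sites locates those percentiles more precisely without pushing them steadily apart. This distinguishes it from the full range, which keeps growing as more extreme values are encountered.

The trained group contributes twice as many sites, so could its wider spread come from sampling alone? With only a handful of observations, the interquartile range can be appreciably underestimated. With 100 and 200, the bias is roughly a percent or two at most for a reasonably smooth distribution, or about 0.001 to 0.002 bits here. The observed difference is 0.05 bits, dozens of times larger. Each site is also tested with the same stimuli and number of repeats, and sampling density is identical, at 12.5 sites per mm² per rat in both groups. No correction for site count is needed.

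The change is therefore 0.15 − 0.10 = 0.05 bits, a ratio of 1.5. Its confidence interval should come from the planned resampling of rats, which respects the dependence among sites from the same animal and will show how precisely the increase is known.

The report should state that the doubling of high-frequency area, from 1 to 2 mm², was accompanied by a 50% increase in response diversity, from 0.10 to 0.15 bits.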